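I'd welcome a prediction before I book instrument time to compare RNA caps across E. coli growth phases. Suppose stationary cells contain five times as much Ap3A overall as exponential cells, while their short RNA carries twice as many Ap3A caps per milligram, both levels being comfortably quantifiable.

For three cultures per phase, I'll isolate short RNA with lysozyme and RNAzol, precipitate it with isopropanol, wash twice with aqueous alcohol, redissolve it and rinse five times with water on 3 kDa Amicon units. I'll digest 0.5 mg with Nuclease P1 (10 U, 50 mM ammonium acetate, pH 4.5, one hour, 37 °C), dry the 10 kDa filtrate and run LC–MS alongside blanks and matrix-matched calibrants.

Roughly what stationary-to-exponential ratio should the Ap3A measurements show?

You should see a ratio of about 2, reflecting the caps.

Nuclease P1 releases the cap as intact Ap3A, identical to the free molecule, so carryover could in principle pull the ratio towards 5. For that, free Ap3A would have to survive purification in amounts comparable to the caps. However, it is small (about 750 Da), very soluble and, like RNA, negatively charged, with too few bases to pair stably. After precipitation and washing, five roughly tenfold rinses would ideally reduce the remainder 100,000-fold, leaving ample margin for imperfect removal.

Since you digest equal RNA masses and use matrix-matched calibrants, stationary samples should give about twice as much Ap3A per milligram.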